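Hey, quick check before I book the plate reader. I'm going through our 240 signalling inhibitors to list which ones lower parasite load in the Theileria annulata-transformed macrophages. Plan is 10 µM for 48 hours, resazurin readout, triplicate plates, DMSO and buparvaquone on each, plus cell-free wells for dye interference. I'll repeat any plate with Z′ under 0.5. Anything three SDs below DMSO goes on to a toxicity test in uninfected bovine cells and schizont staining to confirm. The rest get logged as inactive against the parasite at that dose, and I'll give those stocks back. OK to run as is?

Dye interference is covered by the cell-free wells, plate noise by replication and Z′, and general toxicity by the uninfected cells. Schizont staining then checks the hits. False positives are thus reasonably well handled, but the negatives receive no second look before being labelled inactive against the parasite.

Resazurin reduction here mostly reflects the number and metabolism of host cells. It serves as a proxy because Theileria drives their proliferation and survival, so killing the parasite with buparvaquone eventually lowers the signal. That control, however, represents severe parasite damage. A good Z′ against it does not show that a partial fall in parasite load is detectable.

A macrophage carrying a smaller schizont with fewer nuclei may still receive enough parasite signalling to keep growing. Even cells that lose the schizont during division may remain metabolically active for much of a 48 hour assay. A treated well could therefore match DMSO in fluorescence while containing substantially less parasite. Such a compound, lowering load while sparing the host, belongs on the requested list but would never reach staining. How many exist in this library is uncertain, although the blind spot follows directly from what the dye measures.

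The screen should not run as is for this purpose. The primary readout should be parasite load across all 240 compounds, obtained by fixing the cells at 48 hours, applying the planned schizont stain with a DNA counterstain, and scoring parasite nuclei per cell and the fraction infected. Resazurin can stay as the accompanying viability measure, and the stocks should be kept until those counts are in.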